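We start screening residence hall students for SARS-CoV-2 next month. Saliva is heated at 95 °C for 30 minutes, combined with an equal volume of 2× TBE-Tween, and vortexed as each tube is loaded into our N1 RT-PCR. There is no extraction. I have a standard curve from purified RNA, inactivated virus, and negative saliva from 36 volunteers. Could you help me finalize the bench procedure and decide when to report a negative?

Unextracted saliva contains particulates that probably inhibit RT-PCR, so vortexing just before loading can raise Ct values and turn positives negative. Finish mixing when you add buffer to the cooled sample. Stand the tube upright at room temperature for at least five minutes, then transfer 5 µL of upper liquid into 15 µL of master mix. Keep the tip above the sediment, and never remix between wells.

Results differ between laboratories, so check the benefit with your volunteers' samples. Set your cutoff from your standard curve and detection limit. Spike each saliva individually before heating, at about a million genome copies per mL, and run replicates both mixed and settled. Compare detection rates and the delay, which is observed Ct minus expected Ct.

Even after settling, some samples lose the viral signal while RNase P amplifies normally. A separately spiked aliquot tests for that interference more directly. If the spike fails, or a student with a negative result still seems infected, extract RNA or collect a swab.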